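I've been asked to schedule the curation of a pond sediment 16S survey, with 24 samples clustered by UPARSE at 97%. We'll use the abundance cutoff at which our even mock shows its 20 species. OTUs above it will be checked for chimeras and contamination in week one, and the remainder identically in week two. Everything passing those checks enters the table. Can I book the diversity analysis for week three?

A threshold taken from abundant organisms is being applied to a community full of scarce ones. Such rules undercount weak positives, much as counting only visible organoids overlooks progenitor cells that make tiny clones. Used as a filter, this one would strip real, rare bacteria from the sediment and understate its richness.

For that to happen, though, falling below the line has to get an OTU thrown out. Here it only decides the week in which the OTU is examined. Both batches face identical checks, so the final table would be the same wherever we drew the line. I'll keep the mock-derived cutoff as planned and book the analysis for week three.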